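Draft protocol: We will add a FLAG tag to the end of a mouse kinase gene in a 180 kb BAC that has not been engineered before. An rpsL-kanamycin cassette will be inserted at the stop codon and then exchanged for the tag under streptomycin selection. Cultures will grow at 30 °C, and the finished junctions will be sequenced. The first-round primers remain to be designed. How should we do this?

Comments: Designing those primers will settle which way a temporary insert faces. It is easy to choose by habit when a part is self-contained and due for removal, yet the host has to propagate it in the meantime, and the two arrangements need not be equally stable. If you make only one cassette-bearing BAC and choose badly, you could lose the tagging project at its first stage.

At human transthyretin, rpsL-kanamycin gives a stable intermediate when opposed to the gene and fails when aligned with it. This is unexplained and comes from a single locus, so your kinase needs both orientations tried.

1. Take 50-base arms from either side of the insertion site.
2. Order two primer pairs with those arms, exchanging the 24-base cassette-binding segments between designs. If you can afford only one, opposite to the gene is a weakly supported default.
3. Recombineer both in parallel, and screen both junctions with primers paired for each orientation.
4. Check positives by digestion and pulsed-field electrophoresis, then retransform into a fresh streptomycin-resistant host.
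5. Take whichever retains its digest and streptomycin sensitivity after regrowth, restore the recombineering functions, and exchange the cassette for the tag, in frame with the kinase.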